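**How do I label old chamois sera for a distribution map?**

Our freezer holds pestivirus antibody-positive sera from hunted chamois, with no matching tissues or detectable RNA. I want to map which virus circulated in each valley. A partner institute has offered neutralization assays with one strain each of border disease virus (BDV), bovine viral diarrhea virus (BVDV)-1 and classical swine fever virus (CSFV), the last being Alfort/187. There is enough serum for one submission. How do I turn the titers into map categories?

**Best answer**

Change the strain list before you spend the serum, or your BDV category could conceal a different virus. In sheep, antibodies raised by a CSFV-related ovine pestivirus tend to neutralize BDV better than genotype 1 CSFV, which is what Alfort/187 is. Their strong CSFV reaction appears with genotype 2, and no calculation can recover it if that genotype was left out.

Ask the institute to add Diepholz and Catalonia01, both genotype 2, and ideally the ovine virus itself. BVDV-2 and a second, local BDV strain round out the set. Get parallel endpoint titers.

Then let each species be represented by whichever of its strains gave the highest titer. Assign a serum only when one species is at least four times the next, and color a valley only when its animals agree. Label a genotype 2 win "suspected CSFV-related pestivirus" and pass it to the veterinary authority for CSFV exclusion.

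Support for this pattern is slim even in sheep, and chamois with old infections may differ. Check the map by sequencing virus from fresh carcasses.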